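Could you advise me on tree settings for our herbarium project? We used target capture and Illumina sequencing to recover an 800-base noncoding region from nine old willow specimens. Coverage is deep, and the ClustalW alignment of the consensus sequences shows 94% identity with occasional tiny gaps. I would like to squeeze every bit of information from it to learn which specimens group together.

ClustalW can push unrelated bases into one column, however accurately they were sequenced. A column-wise indel likelihood assumes those bases are homologous, so even at 94% identity it can lose its full advantage and recover the right grouping slightly less often than ignoring gaps.

Set gaps to missing data for your willow topology. The expected edge is small and uncertain, but you can test both options on simulated sequences that you have degapped and realigned. Should you later want relative branch lengths, reconsider the indel model, which may still estimate them better.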